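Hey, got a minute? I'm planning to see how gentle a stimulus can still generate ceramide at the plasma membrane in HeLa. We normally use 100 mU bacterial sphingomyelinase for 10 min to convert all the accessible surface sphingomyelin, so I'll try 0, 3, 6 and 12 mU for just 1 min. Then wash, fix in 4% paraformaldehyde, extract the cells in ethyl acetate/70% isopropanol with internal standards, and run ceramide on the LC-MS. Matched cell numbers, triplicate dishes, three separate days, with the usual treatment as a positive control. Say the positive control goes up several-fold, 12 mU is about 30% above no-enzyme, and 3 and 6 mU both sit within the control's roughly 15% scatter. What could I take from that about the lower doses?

I'm thinking first about what ends up in the extract. The solvent collects ceramide from the whole cell, and most resting ceramide is in internal membranes, with little at the plasma membrane. Fixation doesn't separate those pools, so any new surface ceramide is being measured on top of a large background.

Is that enough to hide a response? If production is roughly proportional to dose over one minute, a 30% rise at 12 mU predicts about 15% at 6 mU and 7.5% at 3 mU. Both lie at or within the control scatter, so these are just the results I would expect if every dose worked. For illustration, if the surface held 5% of resting ceramide, those two doses would raise it about fourfold and 2.5-fold while barely moving the total. Averaging across days might resolve a trend, but the several-fold positive control only shows that a large change is detectable.

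I also wonder how sharply the reaction stops. Enzyme remaining during washing and early fixation could act for another 30 seconds, which would lengthen a one-minute exposure by half. That calls for fast, consistent washing, but it wouldn't create a threshold between 6 and 12 mU.

I would conclude only that 3 and 6 mU gave no resolvable increase in total cellular ceramide. They probably did generate surface ceramide, and 12 mU marks roughly where this assay begins to see it. To find the gentlest effective dose, I would rinse the fixed, unpermeabilised cells, treat matched dishes with or without bacterial ceramidase, and extract cells plus medium. The ceramidase-dependent rise in sphingosine then reports surface ceramide against a much lower background. I would keep the no-sphingomyelinase pair and add doses below 3 mU.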